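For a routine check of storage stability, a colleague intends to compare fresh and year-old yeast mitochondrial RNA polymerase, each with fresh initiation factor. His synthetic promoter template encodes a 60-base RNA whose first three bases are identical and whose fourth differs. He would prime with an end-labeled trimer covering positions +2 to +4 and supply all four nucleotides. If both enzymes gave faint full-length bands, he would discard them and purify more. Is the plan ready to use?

It needs a primer comparison first, because faint bands would not show that the enzyme was at fault. At the human mitochondrial light-strand promoter, which has a similar repeated start, the purified human machinery uses a +2 to +4 trimer poorly in single-nucleotide reactions. It uses the +1 to +3 trimer efficiently, while the dinucleotide slips or yields a dead-end product. The yeast enzyme need not share those preferences, but if it does, he could throw away good protein.

He should set up three reactions with the fresh polymerase, containing equal amounts of labeled +1 to +2 dinucleotide, +1 to +3 trimer or +2 to +4 trimer. Each gets all four nucleotides and 10 minutes. After running a denaturing gel that retains unused primer, he should divide full-length counts by total lane counts, expecting 60 bases from the first two primers and 59 from the last.

Should none give full-length RNA, he must verify the start site and try an unprimed control with a labeled nucleotide. Comparable yields leave him free to use any primer. If they differ, he should run the storage check with the one producing the most RNA of the right length.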